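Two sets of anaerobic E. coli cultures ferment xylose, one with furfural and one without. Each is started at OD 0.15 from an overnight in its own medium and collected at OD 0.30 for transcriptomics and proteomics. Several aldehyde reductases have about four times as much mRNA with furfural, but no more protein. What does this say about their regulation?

The usual inference is reduced translation, which wrongly assumes that all harvested protein was made during the experiment.

Harvested biomass comprises an inherited fraction, f = starting OD / harvest OD, and a new fraction, 1 − f. Set a stable protein's level in steadily growing controls to 1. With equal translation and a constant mRNA ratio r, new biomass carries 1 in controls and r under treatment. Old biomass carries the inoculum levels, C and T respectively. Adding the contributions gives:

Protein ratio = [fT + (1 − f)r] / [fC + (1 − f)].

Crucially, C can exceed T despite matched media. Treated overnights can clear furfural, while controls accumulate their own aldehydes and induce the same enzymes, which need not be general stress proteins. With f = 0.5 and r = 4, supposing C = 5 and T = 2 gives exactly 1.

The control's excess halves with each doubling, reaching 10% after log2[(C − 1)/0.1] doublings. This derivation shows only that masking is possible, so measure both inocula and resample beyond that point. A persisting gap favors post-transcriptional regulation.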